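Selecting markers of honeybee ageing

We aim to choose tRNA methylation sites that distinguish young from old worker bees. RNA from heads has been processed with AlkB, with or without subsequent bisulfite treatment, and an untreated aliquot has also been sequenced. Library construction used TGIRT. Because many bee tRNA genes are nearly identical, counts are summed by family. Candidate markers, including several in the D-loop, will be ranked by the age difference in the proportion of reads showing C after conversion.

The decisive step is to check, before ranking, whether each candidate's family includes expressed genes encoding U at that site. At positions 20, 20a and 20b, such transcripts may carry acp3U, which resists AlkB and is frequently reported as C by TGIRT. A shift in gene expression with age could then pass for changing methylation.

For each mixed site and age group, we will distinguish members by variation elsewhere in the read. AlkB-only libraries will supply f, the fraction of transcripts encoding C, and e, the frequency of C calls among those encoding U. We will not assume that error rates from other species or protocols apply to our bee libraries. Where members cannot be resolved, families with only U there will be inspected for AlkB-resistant mismatches.

We will model retention as f·m + (1−f)·e, with m representing true resistance to conversion. Simply scaling by 1/f would exaggerate the second term. Markers must show retention in separately assigned C-encoding reads, or well above that term. The rest will be excluded, with modified uridine noted as the likely, chemically unconfirmed source.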